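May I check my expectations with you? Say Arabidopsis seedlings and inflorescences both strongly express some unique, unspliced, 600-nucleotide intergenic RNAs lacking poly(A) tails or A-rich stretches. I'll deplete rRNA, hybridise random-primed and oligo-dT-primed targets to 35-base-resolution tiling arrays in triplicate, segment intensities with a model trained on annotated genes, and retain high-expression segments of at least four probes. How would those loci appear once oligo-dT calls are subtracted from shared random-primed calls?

I'll start with what each priming method would copy. These RNAs should survive rRNA depletion, since they are unique sequences with no particular reason to bind the capture probes. Random primers will copy them well. Oligo-dT needs a tail or an internal A-rich stretch, and they have neither, so that preparation should give little more than background.

Next I wonder whether a segmentation model trained on annotated genes could overlook them. That would matter if it required splice sites, coding potential or polyadenylation signals. Here, though, it segments probe intensities, and a strongly expressed, unspliced RNA produces a continuous raised block much like a long exon. At 35-base resolution, 600 nucleotides covers about 17 probes, so I could lose several to poor hybridisation and still comfortably exceed the four-probe minimum. Unique sequence also makes probe masking and cross-hybridisation unlikely to matter.

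I also ask whether the subtraction could erase them. Occasional mispriming or RNA self-priming can give some signal from an abundant transcript in an oligo-dT reaction. However, that signal would have to reach the high-expression threshold across several consecutive probes, which is unlikely without A-rich sequence. An overlapping polyadenylated transcript could remove a particular locus, but nothing here suggests that this would be common.

I would therefore expect these loci to be called in the random-primed data from both seedlings and inflorescences, to be absent from the oligo-dT calls, and to survive subtraction. They should appear as shared, high-expression intergenic segments of roughly 600 bases, with boundaries uncertain by a probe or two, correctly marking them as candidate non-polyadenylated transcripts.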